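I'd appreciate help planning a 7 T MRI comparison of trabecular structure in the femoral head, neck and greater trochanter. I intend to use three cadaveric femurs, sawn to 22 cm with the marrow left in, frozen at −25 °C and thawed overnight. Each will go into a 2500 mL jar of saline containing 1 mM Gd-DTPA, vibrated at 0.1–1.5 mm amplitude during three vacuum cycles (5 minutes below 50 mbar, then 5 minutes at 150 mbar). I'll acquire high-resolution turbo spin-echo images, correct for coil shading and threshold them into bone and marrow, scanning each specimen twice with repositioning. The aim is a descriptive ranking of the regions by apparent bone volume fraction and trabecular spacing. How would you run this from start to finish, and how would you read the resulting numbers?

We are going to call dark voxels bone, so let's ask what else each step could darken. Sawing and freeze–thawing can introduce gas, which gives no signal and distorts the field at 7 T. But below 50 mbar, bubbles expand roughly twentyfold or more, vibration dislodges them, and repressurizing under saline fills their spaces. Spin echoes also refocus static dephasing. To reorder the regions, residual gas would need to mimic several percent of a region's volume. A few bubbles near the distant shaft cut are much likelier.

Next we consider the bath and marrow. Saline and chelated gadolinium at 1 mM won't appreciably demineralize bone during scanning, and the gadolinium mainly brightens the water it reaches. Freezing and gentle vibration should leave the trabeculae intact. Marrow fat, however, resonates about 1 kHz from water and can shift across bone edges. High receiver bandwidth and thresholds referenced to local marrow intensity should keep these effects below the large regional contrasts.

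So we can proceed as planned. We thaw fully, submerge each femur, run the three vibrated vacuum cycles, return to atmospheric pressure and let the jar reach room temperature. We secure the bone and use a quick gradient-echo scan to locate any blooming voids for exclusion. We then acquire turbo spin-echo images with a short echo train and identical settings, reposition and repeat. After shading correction, we register the scans, place anatomically matched volumes clear of cortex and apply one thresholding rule throughout.

We rank regions within each femur, trusting gaps that exceed the rescan differences and survive small threshold changes. We expect the head to have the highest bone volume fraction and narrowest spacing, with neck and trochanter closer and possibly swapping order. Partial volume usually thickens trabeculae, so the values remain apparent, but they support a descriptive ranking of these three specimens.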